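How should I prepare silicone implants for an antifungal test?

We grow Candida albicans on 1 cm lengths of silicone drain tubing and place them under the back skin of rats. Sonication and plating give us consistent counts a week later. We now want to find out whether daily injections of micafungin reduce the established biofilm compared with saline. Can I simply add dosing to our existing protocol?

Split the tubing lengthwise before inoculating it, and implant every piece, controls included, with its opened lumen facing down against the tissue. Nothing flows through a tube under the skin, and tissue and immune cells plug it. Yeast inside may escape the drug yet still be recovered by sonication, making an active treatment look useless. The evidence is limited and comes from antibacterial work, so check with micafungin by piloting intact and split pieces together. A reduction on split pieces shows activity against exposed biofilm, without establishing that a closed drain would be cleared.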